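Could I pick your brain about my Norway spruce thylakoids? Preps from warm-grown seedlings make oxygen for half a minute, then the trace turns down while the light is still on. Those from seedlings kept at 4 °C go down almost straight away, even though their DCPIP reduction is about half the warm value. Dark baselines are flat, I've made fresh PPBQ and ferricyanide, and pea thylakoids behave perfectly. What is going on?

My best bet is that light-driven oxygen uptake is overtaking evolution, since DCPIP shows PSII still works. Conifer thylakoids can consume oxygen despite your acceptors, especially after cold. The likely cause is flavodiiron proteins after PSI, which pea lacks.

Starve the uptake of oxygen. Bubble nitrogen through the chamber to zero, add thylakoids in darkness and bubble back to zero (about 10 seconds). Seal, illuminate promptly and fit the early slope, still a net rate. Treat all preps alike and keep DCPIP as a cross-check. Lower traces from matched aliquots in air confirm interference. Spruce thylakoids can stick to the electrode membrane, so you may need membrane-inlet mass spectrometry.

Uptake can persist with DCMU, so that won't identify the cause. Try 1 µM DBMIB, which restricts flow to PSI. Less uptake with catalase (500 U/mL) implicates peroxide from Mehler chemistry, while flavodiiron proteins make water. For photo-oxidation of phenolics and lipids, use extra washes with PVP and BSA.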